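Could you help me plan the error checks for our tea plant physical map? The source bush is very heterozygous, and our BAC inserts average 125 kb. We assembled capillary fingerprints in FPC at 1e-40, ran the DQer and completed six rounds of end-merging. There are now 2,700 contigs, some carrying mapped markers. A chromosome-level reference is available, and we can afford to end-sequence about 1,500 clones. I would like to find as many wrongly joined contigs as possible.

Unrelated regions can share so many fingerprint bands, possibly through repeats or duplications, that they join even in a stringent first build. The DQer only tries tighter cutoffs, so these joins can stay in place along with their questionable (Q) clones. An audit of your last merges would pass over them. I would let the leftover Q clones direct most of your sequencing.

First, export the final contig table and calculate Q fraction = Q clones / all clones for every contig. Work down from the highest, concentrating on values over about 20%, or double your average. Give little weight to a tiny contig with a single Q.

Second, include contigs whose markers fall in different linkage groups, moving any that are also Q-rich to the front. Set aside part of the budget for late merges and a random draw of low-Q contigs.

Third, sequence both ends of clones spread along each candidate. Mask repeats, align to the reference, and retain clones with unambiguous, consistently oriented ends no more than about 250 kb apart.

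Fourth, let those anchors decide. A contig is chimeric if at least two clones land on one chromosome and at least two on a second. Search for distant clusters on the same chromosome as well. If only one clone is out of place, remove it or correct its marker and keep the contig. Allelic clones may look duplicated in your heterozygous bush, but they will align to the same interval. Leave a Q-rich contig intact if its anchors agree.

Fifth, try rebuilding the confirmed chimeras at 1e-60. Most may stay together, which does not overturn the sequence evidence. Divide those by hand where the anchors switch, and make sure each piece belongs to one region.

Finally, compare how often you confirm chimeras in the Q-rich and random groups. The 20% guide rests on little evidence, its false-positive rate is unknown, and results elsewhere are mixed. Use your own comparison to move the threshold or broaden the search.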